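A protein chemist would naturally assume that a disordered fragment has nothing to lose from being unfolded during purification. Yet a fragment that grips its partner at two sites can emerge with its strong grip intact and its weak one badly impaired, possibly because some local structure never recovers.

The general point is that preparation can damage one function of a molecule, while the surviving functions make it look healthy.

**Exercise**

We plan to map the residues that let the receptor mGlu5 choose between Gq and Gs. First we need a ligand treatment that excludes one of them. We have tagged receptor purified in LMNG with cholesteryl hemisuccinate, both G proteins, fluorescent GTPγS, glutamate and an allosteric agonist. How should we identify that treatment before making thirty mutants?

**Solution**

The search treats an absent activity as meaningful, in a protein that purification has removed from its natural support. Activities can depend unequally on such support, so one may disappear alone.

Here, extraction into the detergent LMNG takes the place of unfolding. Gq activation resembles the reassuring strong grip, and Gs activation the vulnerable one. We could overestimate selectivity and spend thirty mutants explaining it. The match is imperfect, since the fragment is best never unfolded, whereas the receptor can be given lipid afterwards.

In detergent, mGlu5 can stop activating Gs specifically when glutamate joins the allosteric agonist, although that pair activates Gs in lipid. The mechanism is unproven. Test no ligand, each ligand and both, using 20 nM receptor, 100 nM G protein and 100 nM fluorescent GTPγS for 10 minutes at 15 °C. Then repeat with the same preparation in 12% bicelles of DMPC:CHAPSO at 2.8:1. Make the mutants only for an exclusion that survives in lipid and holds in cells.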